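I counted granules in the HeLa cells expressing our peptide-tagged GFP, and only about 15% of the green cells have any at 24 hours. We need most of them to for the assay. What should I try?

My best bet is that most cells are below the concentration needed for assembly, so raise expression per cell and, if necessary, the construct's valency. First, bin the cells in your existing images by brightness. Granules confined to the brightest cells point to a concentration threshold.

- If you see that pattern, transfect at about 70% confluence, try two or three DNA and reagent amounts, and score at both 24 and 48 hours. Use a strong promoter such as CMV or CAG, and replace any filler DNA with your construct.
- If even bright cells are diffuse, or higher expression isn't enough, replace GFP with tetrameric Azami-Green or add a second peptide copy. A monomeric GFP fusion may form clusters too small to see. More contacts lower the threshold, and going from 15% to a majority may well need this, so start cloning now.
- If the layout differs from a version known to work, restore that terminus and linker, since both can affect packing. A short β-sheet tag such as Y15 can assemble poorly at the extreme C-terminus. If that describes yours, move it to the N-terminus or add HA after it. This may not hold for every tag, so compare with your original at matched brightness.
- If you counted fixed cells or a single plane, check live z-stacks, because you may be missing small granules.

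HEK293T cells make a useful high-expression control, and could host the assay if HeLa isn't essential. Otherwise, fall back on sorting the brightest cells.

Whichever route works, include a peptide-free control at matched brightness and check cell health, since overexpressed oligomeric fluorescent proteins can form puncta themselves.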